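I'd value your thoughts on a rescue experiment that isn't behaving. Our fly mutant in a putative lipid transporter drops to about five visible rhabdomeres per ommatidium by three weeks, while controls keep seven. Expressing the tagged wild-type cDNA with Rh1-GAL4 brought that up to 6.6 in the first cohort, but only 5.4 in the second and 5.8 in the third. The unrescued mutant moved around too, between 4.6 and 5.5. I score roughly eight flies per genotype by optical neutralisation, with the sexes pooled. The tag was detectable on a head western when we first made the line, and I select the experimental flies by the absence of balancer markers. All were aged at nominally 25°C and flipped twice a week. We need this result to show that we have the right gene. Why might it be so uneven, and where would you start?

My best bet is uneven light exposure acting on a partial rescue. The unrescued mutant moves too, which suggests something affecting whole cohorts. Start by plotting individual flies and the difference between rescue and mutant within each cohort. If the two rise and fall together, the rescue may be steadier than it looks.

1. Light and ageing conditions may differ. Degeneration is often light dependent, and shelf position can change the dose considerably. Measure light and temperature at the vials, use a fixed 12:12 cycle, and intermix and rotate genotypes. Match eye colour too, since mini-white transgenes add protective pigment and can mimic rescue.

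2. Sampling and scoring may add noise. With eight flies, a shifting sex ratio matters, especially if anything is X-linked. Score 12 to 15 flies of one sex, blind, with at least 20 ommatidia each, and treat the fly as the replicate. Confirm a subset with phalloidin or sections, because disordered rhabdomeres can disappear optically.

3. The stocks or expression may have changed. A mixture of fully rescued and mutant-like flies suggests misread balancer markers or a segregating transgene. Genotype scored flies by PCR, repeat the western on current heads, and rebuild the stock if needed.

4. The driver may be insufficient. Rh1-GAL4 starts in late pupae and covers only R1 to R6, so it would miss an earlier requirement, or one in R7 or pigment cells. If rescue stays consistently partial, try GMR-GAL4 with its own driver control, or a genomic construct. An untagged cDNA would test whether the tag impairs function.

I'd check the stocks this week, then set up three independent crosses with wild-type, mutant with driver alone, and mutant with UAS alone aged alongside. Score just after eclosion and at three weeks, and analyse with cohort as a block.

Reproducible partial rescue over both mutant controls is good evidence that you have the right gene. Failure of an independent allele to complement would strengthen it without relying on GAL4.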